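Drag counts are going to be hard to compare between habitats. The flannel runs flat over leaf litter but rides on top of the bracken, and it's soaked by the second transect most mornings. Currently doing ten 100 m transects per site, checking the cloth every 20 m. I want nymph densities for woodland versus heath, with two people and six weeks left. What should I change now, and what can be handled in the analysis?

Fix the wet cloth and the checking interval now, and spend a few days measuring how efficiently you catch nymphs in each habitat. Analysis can adjust for weather and date, but it can't separate fewer ticks from poorer cloth contact when both go with habitat.

Start once the vegetation is dry, usually late morning, and carry several identical 1 m² flannels, swapping whenever one feels damp. Check every 10 m, or every 5 m in both habitats if time allows, because bracken brushes ticks off. Six to eight transects done this way are better than ten done badly. Visit woodland and heath on the same day, alternating order and operator, and favour more sites over more transects. Aim for three visits each, leaving a week spare for rain.

A weighted cloth cut into strips gets further into bracken. If it is too tall for that, sweep a flag low through the stems, and treat that as a separate method. At each check, record vegetation type and height, with time, temperature and humidity for each transect.

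To calibrate, release about 50 nymphs marked with fluorescent powder into each of four or five small plots per vegetation type, let them settle for a few hours, and drag as usual. The fraction recovered estimates relative efficiency. If marking is impractical, drag the same strips four or five times in succession and fit a removal model, although that only estimates the ticks the cloth can reach. Run the old and new protocols side by side for a day or two to link your existing counts.

Analyse the counts with a negative binomial mixed model, with habitat, date, saturation deficit and protocol as fixed effects, site and visit as random effects, and log area as an offset. Carry the calibration uncertainty into any corrected densities. If calibration fails, report nymphs collected per 100 m² as an index, and check whether the habitat difference holds in low vegetation alone.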